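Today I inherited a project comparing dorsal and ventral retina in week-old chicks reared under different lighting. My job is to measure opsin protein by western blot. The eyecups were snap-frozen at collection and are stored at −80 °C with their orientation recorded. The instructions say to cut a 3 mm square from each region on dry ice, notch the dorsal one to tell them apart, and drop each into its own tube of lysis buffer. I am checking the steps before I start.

Do the corners matter for this job? They would if I were recording from live chick retina, where they tend to set off spreading depression and suppress light responses across the piece. Then I would want a rounded outline and no folded tissue. But these eyecups were frozen before any squares were cut, and the tissue goes straight into lysis buffer, so no wave can arise from my cuts. I will cut the squares as written, keep them frozen until lysis, sample matching positions, and load equal amounts of total protein.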